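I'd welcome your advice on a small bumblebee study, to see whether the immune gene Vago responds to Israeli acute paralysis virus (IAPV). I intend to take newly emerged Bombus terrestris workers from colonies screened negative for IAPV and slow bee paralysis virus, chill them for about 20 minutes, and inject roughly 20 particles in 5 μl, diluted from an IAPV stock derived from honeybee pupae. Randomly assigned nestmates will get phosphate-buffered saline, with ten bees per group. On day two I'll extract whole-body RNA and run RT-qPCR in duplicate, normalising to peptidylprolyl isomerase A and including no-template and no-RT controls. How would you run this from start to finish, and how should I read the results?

If I imagine this giving a wrong answer with clean controls, my first suspect is the inoculum, since honeybee pupae can carry other viruses and saline wouldn't reveal them. But the dose is only about 20 particles. A contaminant at 1% would average 0.2 particles per bee, and pupal material is diluted enormously too. It would have to be a sizeable share of the stock to drive the group's response, which is unlikely in an IAPV-amplified preparation. The stock's test record, or a qPCR for common bee viruses, would settle it.

My next suspect is a false negative because some bees never became infected. Injected IAPV is highly infectious to bumblebees, so I expect this dose to take, but I'd measure IAPV in every extract. Lastly, infection could shift the reference gene. A full cycle would mimic a twofold Vago change, although peptidylprolyl isomerase A is a reasonable choice here, and comparing its Cq values at equal RNA input would expose that.

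I'd run it as planned, balancing colonies across groups, chilling and injecting both groups identically, and using freshly diluted stock in the same saline. I'd house the groups separately with the same food and temperature, record deaths, and snap-freeze live bees at 48 hours. Then I'd extract RNA, treat with DNase, reverse-transcribe equal amounts, and assay Vago, the reference and IAPV with efficiency-checked primers. After averaging duplicates, I'd compare per-bee ΔCq values, allowing for colony, and report the fold change with its confidence interval.

With virus abundant in the injected group and absent from controls, I'd read a rise or fall in Vago as a response to IAPV infection. No difference would mean no detectable whole-body change on day two, leaving earlier or tissue-specific responses open. Neither result alone would show whether Vago is antiviral.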